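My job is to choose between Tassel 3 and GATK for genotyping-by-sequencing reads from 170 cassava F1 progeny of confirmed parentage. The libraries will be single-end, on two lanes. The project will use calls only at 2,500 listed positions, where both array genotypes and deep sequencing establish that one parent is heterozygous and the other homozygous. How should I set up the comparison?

Unrelated seedlings would wreck any inheritance test, but parentage is confirmed. I do pause at judging a detector only on real positives, since small errors across masses of negatives can create a flood of false discoveries. In open SNP discovery, Tassel 3 even at GQ ≥99 can produce perhaps thirty times as many spurious SNPs as GATK at GQ ≥20. Seeing that takes sorting all sites into Mendelian classes, because the excess falls at monomorphic ones.

But that requires monomorphic sites in the output we use. Every position on our list has a heterozygous parent and is expected to segregate, and no miscall can add a position. The segregating markers are the entire product.

I'll do the ordinary comparison at the listed markers that both programs call. I'll count impossible homozygotes and wrong parental calls over a range of GQ cutoffs, and take the caller with fewer errors for the same number of genotypes.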